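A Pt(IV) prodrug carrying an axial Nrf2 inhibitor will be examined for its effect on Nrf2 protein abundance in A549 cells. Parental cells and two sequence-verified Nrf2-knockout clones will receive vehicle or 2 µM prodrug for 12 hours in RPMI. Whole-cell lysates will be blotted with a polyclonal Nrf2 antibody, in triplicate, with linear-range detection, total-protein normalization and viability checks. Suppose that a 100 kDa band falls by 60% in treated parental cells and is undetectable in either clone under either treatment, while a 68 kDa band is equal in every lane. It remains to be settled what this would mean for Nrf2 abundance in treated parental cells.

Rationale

Interpretation depends first on which band represents Nrf2. Its sequence predicts a mass near 68 kDa, so the unchanged lower band could suggest that treatment did nothing. However, Nrf2 is an acidic protein that migrates anomalously, usually near 100 kDa. The upper band disappears in two independent knockouts, while the lower persists at full strength. A truncated product surviving the edits would hardly have identical size and intensity in both clones and the parent. The 68 kDa signal is therefore antibody cross-reactivity.

A second possibility is that Nrf2 has moved without being lost. An inhibitor could reduce nuclear retention and so lower the signal in a nuclear extract, but whole-cell lysates include both compartments. Platinum adducts might in principle hide an epitope or crosslink the protein out of its usual position. Yet a polyclonal antibody generally recognizes several epitopes, no new knockout-sensitive species is described, and nothing suggests that 2 µM prodrug would crosslink most of a continually replaced protein.

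General toxicity also deserves consideration, since released platinum can impair transcription and eventually kill cells. Total-protein normalization accounts for reduced material, the viability checks would expose substantial death at 12 hours, and linear-range detection makes the size of the change meaningful. Reduced synthesis could deplete Nrf2 faster than bulk protein, but that would still be a real fall in abundance. Whether the axial ligand, the platinum or both produce it is a separate mechanistic question.

Finally, basal Nrf2 is barely detectable in many cell lines, where a percentage decrease would be fragile. A549 cells have defective KEAP1 and accumulate the protein constitutively, so a 60% decline should be readily measurable across triplicates.

The result would thus mean, with little room for doubt, that the prodrug lowers Nrf2 protein in parental cells by about 60%, to roughly 40% of the vehicle level, under these conditions. Quantification rests on the 100 kDa band alone, and no additional experiment is required for that conclusion.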